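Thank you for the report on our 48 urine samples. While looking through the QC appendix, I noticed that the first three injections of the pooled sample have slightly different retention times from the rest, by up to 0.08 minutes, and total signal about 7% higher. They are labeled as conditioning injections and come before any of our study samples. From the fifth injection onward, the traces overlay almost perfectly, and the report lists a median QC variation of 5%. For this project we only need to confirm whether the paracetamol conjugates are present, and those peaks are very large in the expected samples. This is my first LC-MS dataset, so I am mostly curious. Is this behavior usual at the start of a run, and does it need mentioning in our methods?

Yes, this is usual, and it doesn't affect your result. During the first few injections, material from the urine coats active sites on the column and the ion source settles, so retention times and signal shift a little before stabilizing. Conditioning injections are there to absorb that change before any study samples are run, and they are normally excluded from the QC statistics.

The close overlay afterward and the median QC variation of 5% indicate a stable run, comfortably within the 20 to 30% limits commonly used for individual features in untargeted work. Your large paracetamol conjugate peaks would be unaffected as evidence of presence even by a signal change of 7%.

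One sentence in the methods is enough, for example: "The system was conditioned with injections of pooled urine before sample analysis, and these injections were excluded from data analysis." You can add the number of conditioning injections from the run list and the median QC variation. It is also useful to state how the conjugates were identified, such as by accurate mass, fragmentation or comparison with standards, since that is what supports your conclusion.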